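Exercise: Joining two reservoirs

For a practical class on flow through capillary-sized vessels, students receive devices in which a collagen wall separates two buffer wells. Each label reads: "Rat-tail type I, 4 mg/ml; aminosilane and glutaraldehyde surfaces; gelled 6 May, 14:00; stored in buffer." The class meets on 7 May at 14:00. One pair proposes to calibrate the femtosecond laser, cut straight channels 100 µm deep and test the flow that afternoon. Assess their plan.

The plan is sound. Closure after bubble collapse is a concern when collagen goes under the laser directly after thermal gelation. The label shows that these gels have spent 24 hours hydrated, an age at which this formulation can support open lumens. The students should start straight away.

Using a 40×, 0.8 NA water objective, they set the laser to 800 nm and 1.2–1.4 W. In an unused region at the 100 µm working depth, they draw trial lines at successively lower speeds. Because dose varies as power divided by speed, the fine tracks eventually give way to cavitated channels. They select a setting that leaves a diameter of about 8 µm and scan from one well to the other.

Inspection follows once the bubbles have dispersed, for which the timetable should allow up to two hours. Confocal reflectance supplies the cross-section, and the arrival of 0.5 µm fluorescent beads in the far well through the channels demonstrates continuity. The pair can then make their flow measurements.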